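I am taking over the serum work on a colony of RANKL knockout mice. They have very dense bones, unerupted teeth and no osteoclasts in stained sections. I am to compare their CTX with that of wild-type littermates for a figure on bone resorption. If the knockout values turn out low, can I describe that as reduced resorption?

Dense bones make me pause over CTX, so I should recall exactly when it misleads. The trouble comes in lines such as Snx10-deficient mice, where osteoclasts are present and barely resorb in culture, yet serum CTX can be about 2.5 times normal. There I would need a resorption assay before saying that the cells worked.

These knockouts have no osteoclasts, and I am asking about a low value. There is no population of weak cells for me to mistake for healthy ones. The two unproven explanations for the mismatch, many poor osteoclasts on extra bone surface or collagen breakdown linked to low calcium, high parathyroid hormone and rickets, would both push CTX upward. Neither could produce a falsely low reading. Low CTX would simply agree with the sections.

This figure therefore needs no spleen cultures or bone slices. I'll collect serum from both genotypes under matching conditions, run the samples together and show the values beside the histology. If the knockouts are low, I'll report reduced resorption.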